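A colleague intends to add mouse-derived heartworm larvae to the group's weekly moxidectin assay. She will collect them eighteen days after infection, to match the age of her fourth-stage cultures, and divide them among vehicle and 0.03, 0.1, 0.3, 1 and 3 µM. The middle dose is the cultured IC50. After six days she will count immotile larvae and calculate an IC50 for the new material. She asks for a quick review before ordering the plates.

Heartworm larvae reared in mice have a moxidectin IC50 in the tens of micromolar, over a hundred times that of their cultured counterparts. Even her top dose falls well short. She should first expose a handful of each kind, in parallel for six days, to vehicle and 1, 10, 100 and roughly 300 times the cultured IC50, using only doses that stay dissolved. I recommend replacing her series provisionally with 0.3, 3, 10, 30, 60 and 100 µM, then recentring it wherever half the mouse-derived larvae stop moving.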